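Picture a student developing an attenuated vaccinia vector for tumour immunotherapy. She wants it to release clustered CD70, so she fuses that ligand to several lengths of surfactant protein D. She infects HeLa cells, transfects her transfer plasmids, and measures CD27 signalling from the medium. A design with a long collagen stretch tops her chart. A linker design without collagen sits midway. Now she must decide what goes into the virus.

She should make two viruses, one for each of those designs. Why? Her chart describes expression from plasmids. Put the very same cassette into the genome, in the very same cells, and a collagen-containing fusion may be produced so poorly that the collagen-free one overtakes it. We don't know the mechanism, or how widely this holds across partners and strains. So she infects matched cultures with equal doses of her recombinants, harvests them together and titrates the medium. The virus that consistently yields more activity per volume goes forward.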